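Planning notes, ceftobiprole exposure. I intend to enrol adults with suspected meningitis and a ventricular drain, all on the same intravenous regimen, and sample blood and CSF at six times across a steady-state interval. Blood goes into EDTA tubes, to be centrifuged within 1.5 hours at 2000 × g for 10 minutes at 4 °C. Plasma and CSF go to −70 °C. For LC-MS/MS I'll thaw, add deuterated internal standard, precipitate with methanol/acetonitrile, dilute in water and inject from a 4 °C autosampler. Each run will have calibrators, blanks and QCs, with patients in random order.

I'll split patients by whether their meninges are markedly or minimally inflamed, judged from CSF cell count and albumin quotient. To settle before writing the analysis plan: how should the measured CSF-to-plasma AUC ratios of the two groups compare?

Let's start with what moves the drug. Ceftobiprole is polar and mostly unbound, so it crosses intact barriers slowly while CSF turnover and transport remove it. Inflammation loosens those barriers and can slow removal. Dividing by plasma AUC largely takes care of differences in renal clearance.

Now imagine that we got the comparison wrong although every QC passed. We would look before the addition of internal standard, since QCs never sat in a patient's blood tube. A β-lactam can hydrolyse during that wait, lowering plasma values and inflating the ratio. But over at most 1.5 hours we would expect a small loss, roughly a few percent, followed by a cold spin and storage at −70 °C. Even a 10% plasma loss raises the ratio by only 11%, and it does so in both groups. To erase a twofold difference, inflamed CSF would have to lose about half its drug while the other CSF lost none. That is implausible with prompt freezing and cold thawing.

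The QCs also cannot see the drain. Fluid from a collection bag would be old, warm and averaged over hours, whereas fresh fluid from the proximal port, after clearing the dead space, avoids this. A modest tubing delay mainly shifts the curve and barely changes its area over a steady-state interval. Ventricular fluid may also show less inflammation than lumbar fluid, but classifying patients from the same drain samples keeps our comparison consistent.

We should therefore expect a higher CSF-to-plasma AUC ratio in the markedly inflamed group, plausibly by severalfold, with both groups below one. As rough estimates, we might see a few percent to a tenth with minimal inflammation and a tenth to a third with marked inflammation, with some overlap between patients. We can write the analysis plan around that direction.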